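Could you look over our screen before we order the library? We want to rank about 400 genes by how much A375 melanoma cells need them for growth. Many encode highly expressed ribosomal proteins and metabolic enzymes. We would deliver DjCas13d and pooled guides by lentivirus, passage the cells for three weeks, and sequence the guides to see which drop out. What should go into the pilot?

Guide dropout reflects everything the enzyme does to a cell. In transfected 293FT and neuro-2A cells, DjCas13d aimed at abundant transcripts typically shifts hundreds of other genes, even with intact rRNA. hfCas13d shifts far fewer at roughly comparable knockdown. Labs disagree, and your screen is longer and viral, so pilot both under screening conditions. Use matched spacers against abundant targets and separately expressed, untargeted mCherry, comparing each enzyme with its own non-targeting control. Build the library for hfCas13d if it silences adequately and dims mCherry no more than DjCas13d. Otherwise, let an RNA-seq comparison decide.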